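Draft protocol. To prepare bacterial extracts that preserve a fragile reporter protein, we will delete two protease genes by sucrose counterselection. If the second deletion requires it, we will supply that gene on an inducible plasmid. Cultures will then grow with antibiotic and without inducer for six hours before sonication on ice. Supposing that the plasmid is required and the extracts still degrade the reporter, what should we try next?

Comments. The draft lets a temporary workaround become permanent. Trouble obtaining a genotype can reflect the route taken, with no lethality involved, while the workaround can keep furnishing traces of the unwanted activity.

Here, leaked or lingering protease could explain the degradation, and you might blame another enzyme and start a needless third deletion. There is too little evidence to promise that this double mutant is viable, but try removing the plasmid before refining the depletion.

1. Freeze the strain. Passage independent cultures 1:1,000 daily in plain rich medium, alongside a plasmid-bearing control.
2. Replica plate each passage, and confirm deletions and plasmid loss by PCR in the earliest sensitive clones.
3. Sequence the parent, intermediate and cured genomes.
4. For any extra mutation, restore the gene, confirm expression and measure growth. Also disrupt it in the parent and test reporter stability.
5. If only the control loses the plasmid, or cured cells are very sick or suppressor-dependent, deplete and measure residual protease.
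6. Otherwise, test extracts from the verified null and plasmid-free controls, all grown without antibiotic or inducer.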